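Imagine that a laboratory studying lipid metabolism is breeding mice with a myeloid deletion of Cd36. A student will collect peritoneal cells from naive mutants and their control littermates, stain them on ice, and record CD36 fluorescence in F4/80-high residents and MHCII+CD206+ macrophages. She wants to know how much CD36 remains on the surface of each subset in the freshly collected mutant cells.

**1. What is the usual way to compare CD36, and when does it mislead?**

The usual way is to stain in the cold and compare brightness, which misleads when brightness is taken to mean fatty acid uptake. In normal naive mice, peritoneal MHCII+CD206+ macrophages are dimmer for CD36 than residents, yet take up more of the fluorescent fatty acid BODIPY C16 ex vivo. Ranking their uptake calls for a direct assay.

**2. Does that problem affect this student's experiment?**

It does not, because the quantity she wants is the CD36 left on the cell surface. An antibody applied on ice reports that for the cells as collected. Her answer does not depend on how much fatty acid either subset takes up, or by what route.

**3. How should she proceed?**

She should stain both genotypes on ice with the same antibody concentration and acquire them at the same settings. For each subset, she should subtract its background, divide the mutant signal by the corresponding control signal, and report the percentage of surface CD36 remaining.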